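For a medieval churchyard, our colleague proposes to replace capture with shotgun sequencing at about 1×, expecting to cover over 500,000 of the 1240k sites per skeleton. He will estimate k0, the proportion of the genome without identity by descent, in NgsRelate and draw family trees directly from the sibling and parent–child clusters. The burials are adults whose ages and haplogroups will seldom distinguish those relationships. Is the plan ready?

It needs one addition. At comparable quality, lcMLkin sometimes groups a parent and child with siblings despite otherwise correct clusters. NgsRelate may or may not do likewise, so check calls that fix generations. Impute individually with GLIMPSE, then count and sum ancIBD segments above 12 cM. Near-complete sharing in about 22 segments indicates parent and child; three quarters in more fragments indicates siblings. For borderline pairs, a flat mismatch profile across 1 Mb windows favours parent and child. He should draw the links that these patterns and other relatives support, and leave the rest as unspecified first-degree ties.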